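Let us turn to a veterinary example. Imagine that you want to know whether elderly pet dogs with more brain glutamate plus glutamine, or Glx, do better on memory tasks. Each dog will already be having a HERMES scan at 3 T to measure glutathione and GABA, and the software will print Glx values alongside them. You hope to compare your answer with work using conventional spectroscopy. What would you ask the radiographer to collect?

Two measurements of one metabolite need not put individuals in the same order. In young humans' cingulate and thalamus at 3 T, neither sum nor difference Glx from HERMES reliably ranks people as short-echo-time PRESS does. Rescaling cannot fix that, since the order stays put.

This isn't established for dogs, and even the human results depend on the lab. So collect both sequences in one voxel, and check each HERMES estimate against PRESS using Spearman's correlation with a confidence interval. Ask your radiographer for that extra scan, and make PRESS your primary measure of Glx.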